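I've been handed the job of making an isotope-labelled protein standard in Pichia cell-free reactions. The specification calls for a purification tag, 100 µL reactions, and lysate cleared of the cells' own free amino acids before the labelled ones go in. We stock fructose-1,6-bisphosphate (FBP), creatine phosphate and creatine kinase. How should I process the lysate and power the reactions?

Two fuels with different requirements, one preparation: that can produce a misleading choice when the preparation holds back a candidate that would thrive under other usable conditions. In Pichia, desalting puts FBP at a disadvantage, probably by removing small molecules needed for glycolysis, and crude lysate can reverse its ranking against creatine phosphate.

But is crude lysate usable here? It retains the unlabelled amino acids that I'm required to remove, and they would dilute the label. Desalted lysate is therefore the real working condition, and an advantage that exists only without desalting is of no use to me.

I'll follow the standard route. I'll bead-beat cold, clarify and gel-filter the whole batch, then add the labelled amino acids. For energy I'll use creatine phosphate with creatine kinase, which regenerates ATP without relying on the lysate's glycolysis.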